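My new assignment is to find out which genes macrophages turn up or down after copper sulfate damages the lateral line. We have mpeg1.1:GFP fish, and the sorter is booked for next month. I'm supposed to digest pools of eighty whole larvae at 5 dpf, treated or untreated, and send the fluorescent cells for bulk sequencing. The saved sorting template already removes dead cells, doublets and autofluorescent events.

Libraries like these arise by pooling RNA from every cell that switched on the promoter strongly enough to be sorted. For mpeg1.1, even in five-day larvae, that includes dendritic-like cells, NK-like cells, metaphocytes and neutrophils as well as macrophages. Our template will accept them all, and if copper changes the mixture, I could mistake that for macrophage regulation.

I therefore need another way to recognize macrophages, even if the booking slips. I'll cross to a red mfap4 line, exclude neutrophils with a third color if possible, and collect cells carrying both macrophage labels.

Since this is unproven in our fish, I'll run qPCR on double-positive, GFP-only and total GFP fractions. I want to see depletion of flt3 and spock3 above all, because dendritic-like cells may carry both labels, along with eomesa, epcam, mpx and col1a2. In situ hybridization will let me count remaining contaminants and look for macrophages left behind before I freeze the gates.

Without a validated label, I'll either sum single-cell macrophage counts per replicate or report the samples as mpeg1.1-positive cells.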